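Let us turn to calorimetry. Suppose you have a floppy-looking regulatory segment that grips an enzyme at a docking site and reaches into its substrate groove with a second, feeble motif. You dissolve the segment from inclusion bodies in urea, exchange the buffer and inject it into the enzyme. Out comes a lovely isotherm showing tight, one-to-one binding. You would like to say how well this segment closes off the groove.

That isotherm cannot tell you, because docking alone can produce it. Even a floppy-looking chain may need local structure to place its second motif, and removing urea may leave that structure unrecovered. Overall affinity might slip only a little while groove binding collapses.

So make a small batch from the soluble fraction, cold and without denaturant. Titrate each preparation against a probe that binds only the groove, and look for a competition constant approaching the calorimetric dissociation constant. We do not know how widespread this damage is, so let the native batch be your standard.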